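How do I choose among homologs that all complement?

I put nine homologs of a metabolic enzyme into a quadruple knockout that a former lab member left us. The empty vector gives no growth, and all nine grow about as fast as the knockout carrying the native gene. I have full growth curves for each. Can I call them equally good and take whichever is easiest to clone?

Best answer: Not yet. Your knockout may carry an unrelated defect that holds every transformant, including the positive control, to the same speed. Grow the true wild-type parent beside the native-gene transformant in your assay medium. Take each rate from the exponential slope of ln(OD) against time, and divide the transformant's rate by the parent's. Plasmid burden can explain a modest gap. If you get only a third or so, remake the necessary deletions with Cas9 in a healthy parent, check that ratio again, and retest all nine. They may differ widely.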